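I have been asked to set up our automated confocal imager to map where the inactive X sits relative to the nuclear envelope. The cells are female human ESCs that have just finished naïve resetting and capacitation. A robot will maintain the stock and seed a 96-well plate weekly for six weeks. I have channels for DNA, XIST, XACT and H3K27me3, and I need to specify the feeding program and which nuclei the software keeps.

Each plate will be a snapshot of an ageing stock, so my images will reflect how much X inactivation has eroded in the feeding medium. That makes the robot's reservoir my first concern, and I will fill it with E8. Keeping Wnt inhibited with XAF (XAV939, Activin A and FGF2) sounds cautious, but XIST fades faster there. My last plates might have hardly any clouds to locate.

Next comes the classifier. Discarding every nucleus with two XACT spots would be easy to program, but it would throw away good cells whose newly inactive X still transcribes XACT. I will keep nuclei with overlapping XIST and H3K27me3 domains, and label them eroded when both domains are missing and XACT is biallelic.

Before starting, I will freeze stock and image a reference plate. E8 only delays the problem, so a steadily growing eroded class will mean thawing again. Since the evidence for this preference is sparse, I can also give a few spare wells XAF and see how our line behaves.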